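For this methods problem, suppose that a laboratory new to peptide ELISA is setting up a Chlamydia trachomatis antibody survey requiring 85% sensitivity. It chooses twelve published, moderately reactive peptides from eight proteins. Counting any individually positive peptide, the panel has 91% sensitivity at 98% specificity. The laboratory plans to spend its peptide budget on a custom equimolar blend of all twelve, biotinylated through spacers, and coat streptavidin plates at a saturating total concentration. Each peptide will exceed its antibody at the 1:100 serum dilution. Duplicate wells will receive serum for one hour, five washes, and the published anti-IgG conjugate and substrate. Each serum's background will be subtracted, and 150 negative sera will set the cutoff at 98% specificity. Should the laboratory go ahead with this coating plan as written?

Your 91% sensitivity belongs to twelve separate measurements, so the question is whether it survives putting them in one well.

Several worries are easily settled. Spacers should keep the epitopes accessible, and the shared biotin anchor should give roughly even loading. Background subtraction handles binding to streptavidin. Your 150 negatives will set a reasonable cutoff, although they cannot reveal missed positives.

Saturating the plate is more consequential. The peptides share a fixed number of sites, so each gets about one twelfth of the density it would have alone. A serum recognizing many peptides may recover its signal by addition. One recognizing only one or two may fall below the cutoff, and those are the sera that the any-positive rule rescued.

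Peptide excess might seem to protect you, but it only means that antibody will not run out of sites. The fraction captured still depends on affinity and peptide concentration. Wider spacing also makes it harder for IgG to hold on with both arms, so weak binders may leave during five washes. Strongly reactive peptides might have signal to spare, but yours are moderate, and plate noise will not shrink with the signal.

You can afford to lose only 91 − 85 = 6 percentage points, and a custom blend cannot be separated once the budget is spent.

I would not go ahead as written. Order the twelve peptides separately, at a smaller scale if necessary, and coat them in individual wells, setting cutoffs so that the whole panel has 98% specificity. I am fairly confident that the blend would lose sensitivity, and think it more likely than not to miss 85%, though that is an inference, and labs have had mixed results with small blends. Before surveying, confirm your own panel's sensitivity on known positive sera, including weak responders.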